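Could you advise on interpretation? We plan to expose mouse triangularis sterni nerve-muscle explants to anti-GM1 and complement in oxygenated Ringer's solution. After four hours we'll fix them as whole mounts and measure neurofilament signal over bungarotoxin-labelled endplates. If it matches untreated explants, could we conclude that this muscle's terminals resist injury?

Your conclusion would rest on a detectable molecule standing in for a functioning whole. Wherever the molecule can persist independently, that whole is credited too often. Immunologists see this when antibody from one cell sticks to the tiny capture particle housing another, making a non-secretor look positive.

For you, the molecule is neurofilament and the whole is an undamaged terminal. In mouse diaphragm, six hours after this injury, neurofilament can break into pieces that remain stained. I suspect the same could happen in your explants, making damage look like resistance, but your muscle and timing need their own check.

Compare pilot treated and untreated explants at four hours, following branches through confocal stacks to see whether staining breaks up or disappears. If it breaks up, select at least 100 endplates per condition per animal by bungarotoxin, and score them blind as normal, fragmented or absent. Judge resistance by the percentage retaining continuous branches, and count fragmented terminals as injured, whatever their brightness.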